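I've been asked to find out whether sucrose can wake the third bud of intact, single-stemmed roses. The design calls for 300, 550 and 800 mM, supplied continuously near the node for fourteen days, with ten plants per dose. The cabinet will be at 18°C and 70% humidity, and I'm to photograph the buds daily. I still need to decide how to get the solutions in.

These are all strong solutions, and they must stay liquid along whatever path I give them for two weeks. That makes me wary of any path that spreads them thinly over a solid. With so much surface, solvent can slip away until the solute starts to deposit, and whatever deposits hasn't been delivered.

My first instinct, a cotton wick through the stem, is exactly such a path. The plants would get less than the labels said, perhaps with the biggest shortfall at the top dose. I could draw a flat response curve and blame the buds for what the thread had done.

Could I just wrap it? Not reliably: with roses, sugar from 300 mM upward can crystallize on cotton even when it's shielded from drying. Evaporation is the likely reason, though that's unproven. Retreating to 200 mM would suit a wick, but would answer none of the question I've been given.

So all three doses will go through the rachis, at 103, 188 and 274 g/L, with matching mannitol controls fed likewise. I'll fix a filled 1.5 mL tube beside the third node's leaf, strip the leaf to its two innermost leaflets, and get the fresh cut under the liquid immediately. I'll top up when I take the photographs. On day seven I'll shorten every rachis by 0.5 cm and return it to its tube without delay.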